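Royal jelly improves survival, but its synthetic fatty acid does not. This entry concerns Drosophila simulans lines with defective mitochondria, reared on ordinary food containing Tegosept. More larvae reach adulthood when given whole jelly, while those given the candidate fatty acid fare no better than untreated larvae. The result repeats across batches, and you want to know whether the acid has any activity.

The usual response is to raise the dose or change the solvent, but both leave Tegosept (nipagin) in place. This preservative can stress mitochondria and conceal a pure compound's benefit while its natural source still rescues. First compare untreated, acid and jelly groups on fresh food with and without Tegosept, holding doses constant. Replicate vials, track microbes and include healthy flies to reveal toxicity. A larger treated-minus-untreated survival difference without Tegosept indicates masking. Evidence is limited to one fly mutant, so if failure persists, check purity, dose, uptake and combinations.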